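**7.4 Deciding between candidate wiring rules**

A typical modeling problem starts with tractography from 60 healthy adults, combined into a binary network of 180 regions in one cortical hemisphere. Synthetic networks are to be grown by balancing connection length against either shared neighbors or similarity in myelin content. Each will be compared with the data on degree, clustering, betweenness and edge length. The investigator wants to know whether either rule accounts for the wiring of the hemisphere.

The customary score, max(KS), is the largest Kolmogorov–Smirnov distance among these four distributions. It ignores which region holds which value. Human cortical models can therefore score within the range between real people while misplacing hubs and missing over nine in ten long edges within a hemisphere.

Generate 100 binary networks per fitted rule, matching the empirical nodes and edge count. Alongside max(KS), calculate the Spearman correlation between modeled and observed regional degrees. For lengths below 30, 30–90 and above 90 mm, calculate recovery (shared edges divided by real edges) and false discoveries (incorrect edges divided by generated edges).

Repeat for a fitted distance-only rule and for similarity rules fitted to 20 random maps, each smoothed by five rounds of neighbor averaging. Such maps can score as well as biological ones, so myelin has to outperform them. Finally, compare max(KS), degree correlation and Jaccard edge overlap with values between pairs of participants at the same parcellation and density.

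Report all these measures together, and describe a low-scoring rule as matching distributions only unless its placement approaches the agreement between participants.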